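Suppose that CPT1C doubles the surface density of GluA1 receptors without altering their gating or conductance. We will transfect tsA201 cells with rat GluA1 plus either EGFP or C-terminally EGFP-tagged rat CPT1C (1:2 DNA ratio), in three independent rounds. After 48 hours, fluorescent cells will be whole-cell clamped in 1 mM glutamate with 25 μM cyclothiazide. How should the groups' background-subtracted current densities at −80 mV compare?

We can start by writing current density as channels per unit membrane, times open probability, times single-channel conductance, times driving force. Our supposition doubles the first term and leaves gating and conductance alone, so we need to ask whether the method preserves that proportionality.

Whole-cell clamp works best on small, electrically compact cells with little competing current. The tsA201 line fits well and has essentially no native AMPA response. Large currents could still cost us some driving force. As a rough example, 1 nA through 5 MΩ of series resistance loses 5 mV, and twice as many channels lose nearly 10 mV, reducing a twofold difference to about 1.9-fold. Ordinary compensation makes that minor.

Slow agonist application relies on desensitisation being suppressed, and cyclothiazide does this best on flip receptors. Flip GluA1 is the usual choice, and even flop would mainly shrink both groups' currents by the same factor, because gating is unchanged.

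Could the EGFP tag produce an effect of its own, or disable CPT1C? Fusion tagging relies on the tag leaving targeting and binding surfaces free. CPT1C is anchored in the endoplasmic reticulum by segments near its N-terminus, so a C-terminal tag is well away from them. Our controls also express EGFP, which has no established ability to promote GluA1 trafficking. Soluble EGFP is an imperfect match for the tethered form, but tethering alone would have to double receptor delivery to mimic the effect, and we have no reason to expect that.

We should expect the CPT1C group to show about twice the inward current density of the EGFP group at −80 mV. For illustration, −50 pA/pF in controls would become roughly −100 pA/pF. The comparison is sound as planned.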